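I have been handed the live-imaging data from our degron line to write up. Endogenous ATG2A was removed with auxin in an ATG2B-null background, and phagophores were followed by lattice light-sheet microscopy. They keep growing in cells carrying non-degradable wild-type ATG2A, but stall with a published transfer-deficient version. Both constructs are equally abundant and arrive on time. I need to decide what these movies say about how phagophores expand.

Ordinarily I would trust the mutant's label and write that expansion needs lipid transfer, but that assumes it still tethers membranes. A protein could arrive on time, bind one membrane and never catch the second. Rapid depletion does nothing to separate those activities.

Some such mutants reportedly tether poorly. That rests on one unquantified in vitro observation, so I need evidence about ours. I will look for tethering measurements on these exact substitutions under relevant conditions. Failing that, I will purify both proteins and measure how much fluorescent liposome each recruits to membrane-coated beads. I need a dilution series, since saturation could conceal weakness, and beads without protein for background. I will also compare transfer using identical lipids, vesicle sizes and partners, remembering that poor tethering alone would lower it.

If capture is normal and transfer is lost, I can argue that expansion requires transfer. Otherwise my draft will say: "These residues are needed beyond targeting. Stalling is consistent with a requirement for lipid transfer, although defective tethering cannot be excluded."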